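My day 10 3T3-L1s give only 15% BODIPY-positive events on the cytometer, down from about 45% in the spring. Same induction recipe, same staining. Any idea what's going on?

My best bet is that the cells are differentiating less well. Check by staining a day 10 well with BODIPY and Hoechst and imaging it before lifting. If about 15% have droplets, work through the first three causes. If it's nearer 45%, go to the fourth.

1. The cells have drifted. 3T3-L1s lose capacity with passage or after reaching confluence during maintenance. Thaw an early vial, grow in calf serum, split by 70% confluence and induce two days after confluence. Test for mycoplasma too.
2. The FBS lot has changed. Compare it with the spring lot or one that works for a neighbor.
3. A stock has aged. Make fresh IBMX, insulin and dexamethasone.
4. You're losing adipocytes during harvest or gating. The fattest float, so keep the top layer along with the pellet, minimize washes and mix just before running. Make sure your gate includes high side scatter events.

For the next run, compare current and freshly thawed cells with fresh stocks, in two sera if possible. Give a duplicate set 1 to 2 µM rosiglitazone for the first two to four days. It often rescues tired cultures, though it could mask effects involving PPARγ. If even the early vial does poorly, buy new cells and bank plenty straight away.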